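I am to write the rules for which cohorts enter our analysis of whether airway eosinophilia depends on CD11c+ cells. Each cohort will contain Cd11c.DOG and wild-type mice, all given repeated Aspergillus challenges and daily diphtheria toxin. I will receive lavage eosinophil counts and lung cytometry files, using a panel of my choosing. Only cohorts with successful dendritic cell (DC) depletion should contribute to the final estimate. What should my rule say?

If I demand fewer total or CD11b+ DCs, I'll reject good cohorts. In this model, those counts hold up because extra CD64+ inflammatory DCs offset the missing conventional ones.

My panel must therefore distinguish XCR1+ cDC1s, Mgl2+ cDC2s and CD64+ DCs, with macrophages removed by MerTK and Siglec-F. I'll tabulate all three against each cohort's wild types. Persisting cDC1s and alveolar macrophages will trigger checks of toxin, dosing and genotype. Cohorts that lose conventional subsets and gain CD64+ DCs stay in, whatever their totals, with both shifts reported beside the eosinophils.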